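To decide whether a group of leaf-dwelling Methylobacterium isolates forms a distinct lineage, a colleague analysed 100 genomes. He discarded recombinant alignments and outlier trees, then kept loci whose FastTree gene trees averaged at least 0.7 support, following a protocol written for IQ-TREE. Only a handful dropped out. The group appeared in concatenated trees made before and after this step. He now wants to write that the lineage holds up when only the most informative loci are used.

Review: Branch supports are calculated by a particular program under a particular model, so they reflect the software as well as the alignment. FastTree's come out much higher on average than IQ-TREE's SH-aLRT values, possibly because its fixed model fits less well. A threshold that barely touches a FastTree set might remove something like half under IQ-TREE.

His two trees therefore came from almost the same data, and their agreement does not yet justify the sentence.

He should rescore each locus using `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. The score is the sum of internal supports divided by 100 times the number of internal branches, counting those with zero support. Evidence for the size of the gap is limited, and this rerun will show it for his data.

He should then concatenate loci reaching 0.7, run several independent IQ-TREE searches with model selection, and look for the group again. If it survives substantial filtering, he can say so, giving the program, model, cutoff and fraction retained. That would show stability without proving the tree correct.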